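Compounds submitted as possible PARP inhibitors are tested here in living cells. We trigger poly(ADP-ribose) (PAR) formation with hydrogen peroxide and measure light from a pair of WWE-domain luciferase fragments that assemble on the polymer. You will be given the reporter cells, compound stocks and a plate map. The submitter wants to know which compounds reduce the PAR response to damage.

1. Set the peroxide dose first, using twofold dilutions from 200 down to about 3 µM. Light typically climbs over 12.5–50 µM and then drops, so immunoblot doses of hundreds of micromolar can leave no response to inhibit.
2. Pick a point on the upward slope, such as 25 µM. Trust your own curve, because the ceiling is known from only one cell line.
3. Plate the sensor and its nonbinding R163A counterpart the day before, at 5,000–20,000 cells per well with about eight replicates. The mutant exposes effects on luciferase itself.
4. Give peroxide for 30 minutes, with or without compound. Exchange into medium with 150 µg/mL D-luciferin and read after four minutes, keeping the timing identical so that plates are comparable.
5. Express each line's treated mean as a multiple of its vehicle mean, since baselines differ.
6. Score inhibition only when the sensor's rise shrinks and the mutant holds steady. Dimming of both means interference.
7. Include known PARP and PARG inhibitors, which should respectively reduce and increase a true PAR signal.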